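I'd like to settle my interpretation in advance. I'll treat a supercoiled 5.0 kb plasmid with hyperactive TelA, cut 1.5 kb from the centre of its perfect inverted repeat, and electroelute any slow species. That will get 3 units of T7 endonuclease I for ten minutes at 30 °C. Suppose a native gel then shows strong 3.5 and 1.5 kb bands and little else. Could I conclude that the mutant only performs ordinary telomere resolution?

You would be excluding a structure because its fragments differ from the usual ones. That argument is only as good as the assumption that your probe treats all versions of the structure alike. If it cuts some more extensively, two quite different starting materials can end up as the same bands.

In your experiment, ordinary resolution gives 3.5 and 1.5 kb, while a Holliday junction cut on two strands gives 5.0, 7.0 and 3.0 kb. But a junction cut on all four also gives 3.5 and 1.5 kb, so you could overlook the mutant's recombinase activity.

In fact, single arms are the main products when this nuclease digests junctions made by hyperactive TelA at perfect inverted repeats, even under your gentle conditions. Symmetry is a plausible explanation, although overdigestion hasn't been excluded. Repeating the experiment with an asymmetric centre might settle nothing, because those sites can give single arms too.

What you need to know is when the arms appear. Incubate some purified slow species without nuclease, and it should stay slow, with no arms beneath it. Digest some unreacted linear plasmid, and it should stay at 5.0 kb. If both hold, report your supposed result as consistent with a real junction.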